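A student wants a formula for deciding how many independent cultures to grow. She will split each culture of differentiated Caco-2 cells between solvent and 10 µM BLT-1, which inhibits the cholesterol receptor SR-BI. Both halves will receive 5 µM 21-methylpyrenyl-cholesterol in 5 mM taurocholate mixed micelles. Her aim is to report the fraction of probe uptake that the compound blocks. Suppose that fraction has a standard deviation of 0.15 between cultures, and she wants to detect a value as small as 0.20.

Any sample size formula assumes that the treatment can move the signal. That assumption fails for the fluorescent tracer 22-NBD-cholesterol, whose uptake is unaffected by BLT-1 in Caco-2 cells fed these micelles. Results with NBD are not uniform across laboratories, so people who choose it need to test its behaviour themselves. This student is using the pyrene probe, whose uptake BLT-1 more than halves under exactly her conditions. The ordinary derivation therefore applies, whatever protein the compound acts on.

Begin with how a reading arises. She washes the cells in buffer with 2 mM taurocholate, dissolves them in 0.5% SDS detergent, and measures emission at 400 nm with excitation at 330 nm. Within the linear range, fluorescence is F = b + kc, where b is background, k is the calibration slope and c is probe concentration. Standards made in lysate supply b and k.

For a lysate of volume V containing a protein mass P, uptake is then U = V(F − b)/(kP).

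Each culture yields one blocked fraction, d = 1 − U(treated)/U(solvent). Wells given the same treatment within a culture are averaged first, because the culture is the independent unit.

If d has standard deviation s, its mean over n cultures has standard error s/√n. For 80% power in a two-sided test at the 5% level, the smallest effect of interest, δ, must span about 1.96 + 0.84 = 2.8 standard errors. Rearranging gives n = (2.8s/δ)².

With s = 0.15 and δ = 0.20, this is about 4.4. Rounding up gives five, and adding two allows for using a t test on a small sample. She should grow seven cultures and report the mean blocked fraction with its 95% confidence interval.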